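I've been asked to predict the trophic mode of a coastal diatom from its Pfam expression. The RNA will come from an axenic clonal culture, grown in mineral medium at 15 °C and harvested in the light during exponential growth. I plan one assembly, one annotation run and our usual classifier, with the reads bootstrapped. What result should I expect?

A single pipeline checked only by resampling makes me pause, since the bootstrap can't see errors that are built into every run. With seawater metatranscriptomes, the database used to sort transcripts into species can reverse a trophic call, probably because genes missing from the reference seem unexpressed.

For that to happen, though, a reference has to decide which transcripts belong to my organism. These flasks hold one species. There is no binning, so nothing gets excluded for failing to resemble a database entry.

I expect a phototrophic call from a diatom growing on light and minerals. I'll build the profile from the whole assembly, confirm more than 800 expressed Pfams, fill missing model features with zeros, apply the training scaler, and classify it as usual.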